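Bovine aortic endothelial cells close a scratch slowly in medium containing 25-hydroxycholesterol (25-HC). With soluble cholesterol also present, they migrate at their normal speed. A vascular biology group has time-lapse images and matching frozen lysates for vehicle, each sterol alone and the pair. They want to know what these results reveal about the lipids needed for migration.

The usual inference is that migration needed cholesterol itself, but this assumes that the supplement changed nothing else.

Write speed as v = f(C, I), where C is available cholesterol and I represents pathway intermediates. Both depend on biosynthetic gene expression, E, which 25-HC lowers. If added cholesterol raises C while E stays low, recovery points to C. However, soluble cholesterol can restore E, contrary to ordinary feedback. Then I may rise too, and one speed measurement cannot separate the two variables.

E must therefore be measured during rescue. Assay the SREBP-2 targets LDLR, HMGCS1, FDFT1 and DHCR7 in all four lysates. Within each cell preparation, calculate:

E = 2^(−ΔCt, treated) / 2^(−ΔCt, vehicle), where ΔCt = target Ct − reference Ct.

Persistently low E with both sterols favours bypass. E near 1 leaves supply, restarted synthesis and cancellation of 25-HC unresolved, so follow with a statin, with and without mevalonate. The rebound is not established for endothelium, and these lysates provide the check.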